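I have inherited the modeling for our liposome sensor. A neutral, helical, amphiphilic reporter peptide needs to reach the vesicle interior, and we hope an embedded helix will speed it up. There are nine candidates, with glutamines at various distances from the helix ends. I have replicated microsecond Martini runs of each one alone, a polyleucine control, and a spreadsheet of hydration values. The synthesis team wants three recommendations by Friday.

First I need to count lipid tail beads within 0.5 nm of the bilayer center and 2.0 nm laterally of each helix. The control's mean minus the candidate's mean will be my sorting column, with the biggest loss on top.

Why not just sort the spreadsheet? These glutamines sit at different depths. Those partway down will attract the most water, but central ones can deplete the core's tails while staying dry, which should ease the reporter's passage. I could end up throwing away our best helix.

I'll drop anything that stopped spanning the membrane, then keep water for close calls, recounted within 2.5 nm laterally and 2.0 nm of the center, minus the control. The gaps may be only a few percent, so I need replica error bars. If those leave a tie, the deeper glutamines win.

Friday's list will be provisional, since this approach has worked unevenly in different labs. I should run crossing free energies on my three, plus the wettest candidate, before anyone orders material.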